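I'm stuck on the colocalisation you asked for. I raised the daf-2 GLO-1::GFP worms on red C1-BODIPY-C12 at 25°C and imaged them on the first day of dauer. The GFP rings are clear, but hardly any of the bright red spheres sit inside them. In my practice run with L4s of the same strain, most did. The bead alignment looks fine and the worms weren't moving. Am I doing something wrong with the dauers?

I don't think you're doing anything wrong. In newly formed daf-2 dauers raised on this dye, the bright spheres are mostly lipid droplets, so they should lie outside the rings. GLO-1::GFP outlines lysosome-related gut granules, which take up BODIPY strongly in late non-dauer larvae and outshine the droplets, as in your L4s. Larvae lay down a lot of fat before dauer, which may explain the switch. Clear rings, aligned beads and a working L4 comparison all argue against a technical fault.

To confirm it, image daf-2 dauers carrying a droplet marker such as DHS-3::GFP or CGI-58::GFP, which should ring the red spheres. They should also persist in daf-2; glo-4 dauers, which lack gut granules, with the same age, dye and settings. A quicker check is to look for gut granule autofluorescence with 405 nm excitation, which should follow the GLO-1 rings and miss the spheres. If you have no marker strain, fix some labelled dauers and try a far-red neutral lipid stain, checking that the BODIPY survives fixation.

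Your L4s were presumably grown cooler, so include daf-2(+) L4s at 25°C and predauers from your usual plates to separate stage from temperature. Add a no-dye control for background.

Then go ahead and quantify it. Score the fraction of bright spheres inside rings through z-stacks of 10 to 15 animals per stage, choosing spheres with the green channel hidden. Bring me those numbers with example images, because the difference between stages is a result in itself. Check again if you move to older or starvation-induced dauers, where the labelling may differ.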